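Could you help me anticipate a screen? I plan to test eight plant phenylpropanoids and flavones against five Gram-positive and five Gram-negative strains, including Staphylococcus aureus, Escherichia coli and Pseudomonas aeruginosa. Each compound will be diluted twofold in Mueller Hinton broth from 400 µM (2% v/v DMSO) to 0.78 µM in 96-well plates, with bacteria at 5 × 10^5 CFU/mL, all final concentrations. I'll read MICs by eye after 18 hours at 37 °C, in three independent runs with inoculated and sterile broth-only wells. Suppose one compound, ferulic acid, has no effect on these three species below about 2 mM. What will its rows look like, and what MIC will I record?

The obvious expectation is growth in every ferulic acid well. Your highest concentration, 400 µM, is about fivefold below the level at which it begins to act, so none of the ten dilutions should inhibit these three species.

The solvent could undo that if it stopped growth by itself, because your broth-only controls would not reveal the cause and a clear top well would be credited to the compound. However, preventing visible growth of these organisms generally takes roughly 10% DMSO or more. You have at most 2%, and less down the row if the solvent is diluted along with the compound. That might slow growth slightly, but an MIC read by eye requires a well to stay clear. Starting from 5 × 10^5 CFU/mL, S. aureus, E. coli and P. aeruginosa have ample time in 18 hours to become plainly turbid even at a somewhat reduced rate. The DMSO will therefore not change this reading.

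The straightforward expectation holds. In all three runs, the rows should show turbidity or a button of cells from 0.78 through 400 µM, much like the inoculated controls, while the sterile wells stay clear. Record the ferulic acid MIC for each of the three species as >400 µM (greater than about 78 µg/mL), meaning that no inhibitory endpoint was reached in the tested range.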